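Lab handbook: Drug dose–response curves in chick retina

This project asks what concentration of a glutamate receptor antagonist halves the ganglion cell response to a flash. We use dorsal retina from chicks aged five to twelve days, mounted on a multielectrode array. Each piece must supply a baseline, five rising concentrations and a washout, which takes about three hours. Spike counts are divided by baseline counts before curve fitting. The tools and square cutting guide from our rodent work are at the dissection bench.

Leave the square guide aside when cutting the final piece. Corners in chick retina tend to launch spreading depression, a travelling depolarisation that suppresses responses and could be fitted as a drug effect.

1. Work under infrared light in oxygenated, high-magnesium Ringer. This preserves light sensitivity and discourages waves, although corners can still start them.
2. Open the eye with few cuts, halve it dorsoventrally and remove the vitreous. Every extra cut adds injury.
3. Take a full-thickness central dorsal slab about 4 mm square. Avoid the pecten, optic disc and area centralis, where axon bundles and a thick inner limiting membrane hinder recording.
4. Place it ganglion-cell-side down on filter paper, and blot the paper briefly so that the retina flattens and sticks. Note any folds.
5. Peel away the sclera, choroid and pigment epithelium, then resubmerge and free the retina.
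6. **Cut a piece 2–3 mm across from tissue that never folded, and round off every corner.** Sacrifice area to exclude a fold, because one injured spot can silence everything. Sketch the orientation, since notches and relief slits also invite waves.
7. Transfer it on a spoon, holding the margin with forceps to prevent swirling. In the chamber, cut away the gripped tissue in a smooth arc to remove that injury.
8. Brush it into position with the ganglion cells down. Wick off the fluid to seat it, and add Ringer on top the moment it meets air so that it does not dry.
9. Give it about 30 minutes to attach, and perfuse with normal-magnesium Ringer at 37 °C.
10. Require steady flash responses across the array before dosing. If a milky front appears, inspect its origin for a corner, fold or grip mark, and correct this in a fresh piece.

Rounding rests on practical observation without a controlled comparison of shapes, so always perform the last check.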